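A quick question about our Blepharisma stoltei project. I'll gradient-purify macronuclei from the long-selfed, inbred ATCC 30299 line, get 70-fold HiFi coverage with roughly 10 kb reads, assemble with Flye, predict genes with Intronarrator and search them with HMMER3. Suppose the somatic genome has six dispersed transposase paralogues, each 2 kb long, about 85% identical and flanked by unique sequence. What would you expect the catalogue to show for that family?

I'd expect six separate transposase genes, each at its own locus and each recognised by HMMER3 as a member of the same family.

The thing I'd think about with any repeated family is whether the assembler might collapse the copies. At 85% identity, though, any two differ at roughly 300 positions over 2 kb, whereas a HiFi read would carry only a few errors across that length. Your 10 kb reads can also span a whole copy with unique sequence on both sides, and at 70-fold coverage each locus should have dozens of such reads. Flye has ample information to place them separately.

Going the other way, could alleles assemble separately and inflate the count? A long-selfed line should be nearly homozygous, so that's unlikely. Purifying macronuclei also leaves germline-limited copies at very low coverage. Intronarrator is built for Blepharisma's tiny introns, and 15% divergence is easily within reach of a profile search.

So you should see all six paralogues, with distinct flanks and read depth near the somatic average.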